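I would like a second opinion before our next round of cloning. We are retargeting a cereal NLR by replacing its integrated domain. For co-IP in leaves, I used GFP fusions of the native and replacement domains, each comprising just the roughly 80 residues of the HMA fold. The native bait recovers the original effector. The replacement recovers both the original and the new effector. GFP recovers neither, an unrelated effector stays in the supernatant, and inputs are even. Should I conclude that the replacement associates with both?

Yes, that is the right reading. A lingering band for the original effector is ambiguous when the bait is a whole chimeric NLR, because the coiled-coil, nucleotide-binding and leucine-rich repeat regions come along unchanged and might hold the effector themselves. Your baits contain only the HMA fold. None of those regions is there to explain the band, and taking the domain away would simply leave GFP, which you have already tested.

Carry on with the normal characterisation.

1. Repeat the pull-down from independent infiltrations with the same controls.
2. Purify the replacement domain and measure its affinity for each effector by calorimetry. A leaf extract can supply bridging proteins, so this establishes whether the contacts are direct.
3. Decide whether dual binding suits your aim. If you need a receptor exclusive to the new effector, consider other candidate domains now.
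4. Put the chosen domain into the receptor and score cell death with its helper, alongside controls lacking effector or helper.

For now, report that the domain associates with both effectors. Save the word "recognition" for the activation results.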